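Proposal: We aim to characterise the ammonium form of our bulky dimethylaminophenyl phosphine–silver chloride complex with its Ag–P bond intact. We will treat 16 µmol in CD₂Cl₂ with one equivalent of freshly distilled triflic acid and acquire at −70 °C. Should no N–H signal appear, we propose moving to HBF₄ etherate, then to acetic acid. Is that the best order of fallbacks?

Review: Most readers would blame a missing signal on degraded acid, but fresh distillation answers that. My concern is that the first fallback preserves the very property likely to cause failure, an anion chosen to bind nothing. A labile complex that can shed an insoluble fragment is pulled apart as that fragment precipitates, and exchanging one aloof anion for another leaves the exit open.

Here the fragment is AgCl. Triflic acid releases it even in the cold, leaving a phosphonium salt. HBF₄ is untested but would probably do likewise, and acetic acid does not protonate this complex. You could exhaust the list and wrongly declare the target unobservable.

Put HCl first. Its chloride seems to bind silver and keep it on phosphorus, giving what is best assigned as an ammonium/P–AgCl₂⁻ zwitterion. For 16 µmol, add 4 µL of 4 M HCl in dioxane in a dry ice bath and transfer cold. Expect the N–H near 10 ppm, possibly with incomplete conversion. If the proton-decoupled ³¹P signal is shapeless at −70 °C, seek its silver coupling at −60 and then −50 °C. Specify −50 °C as the ceiling, because decomposition sets in beyond it.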